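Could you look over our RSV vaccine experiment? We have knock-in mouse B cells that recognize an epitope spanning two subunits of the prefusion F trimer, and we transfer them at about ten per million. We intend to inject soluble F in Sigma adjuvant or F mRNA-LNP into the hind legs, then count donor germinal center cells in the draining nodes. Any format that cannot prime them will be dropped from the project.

What stands out is that very rare cells must find a trimer-dependent epitope on soluble protein in Sigma adjuvant. With HIV Env apex trimer, that combination can look inactive intramuscularly yet prime intraperitoneally. Loss of structure is only a suspected cause, and F may behave differently, so pilot both routes before dropping it.

1. Add an intraperitoneal protein group as your test of priming ability. Start with 10 μg in 100 μL of PBS plus 100 μL of adjuvant, mixed for at least 25 minutes and given 24 hours after transfer.
2. Keep the leg injections, with an equal protein dose serving as the route control.
3. Sample spleens for the intraperitoneal group and draining nodes for the others, on days 8 and 13.
4. Measure the donor percentage of germinal center B cells, with F and epitope-knockout probes.
5. Check negatives against epitope-specific IgG and an intraperitoneal control carrying about 100 precursors per million.

If the protein works only intraperitoneally, it can prime, and its intramuscular delivery is what needs attention.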